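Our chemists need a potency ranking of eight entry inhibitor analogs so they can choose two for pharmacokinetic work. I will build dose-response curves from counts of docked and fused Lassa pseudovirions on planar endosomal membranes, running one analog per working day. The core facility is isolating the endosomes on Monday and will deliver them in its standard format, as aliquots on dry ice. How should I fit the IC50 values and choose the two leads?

Call the core before Monday and ask for the endosomes unfrozen, at 4 °C. Freezing can leave them forming defective membranes with normal docking and no fusion. Every dose would then look fully effective, and no fit could rescue the ranking.

Your eight working days fit inside the two weeks that refrigerated endosomes remain usable. Allow for fusion to fall by about a quarter, which would require a third more docked particles. That estimate is thinly supported, so measure a fresh baseline and follow your own controls.

Make membranes daily, and proceed only if they look smooth and support fusion with vehicle. At each concentration c, calculate efficiency as fused/docked, then inhibition as I = 1 − (treated efficiency / that day's vehicle efficiency). Using Monday's control throughout would flatter the later analogs.

Fit I = Imax × c^h / (IC50^h + c^h), where h is the slope and Imax is the plateau. Rank by IC50 with confidence intervals, check the plateaus, and confirm the leading candidates side by side on a new isolation.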